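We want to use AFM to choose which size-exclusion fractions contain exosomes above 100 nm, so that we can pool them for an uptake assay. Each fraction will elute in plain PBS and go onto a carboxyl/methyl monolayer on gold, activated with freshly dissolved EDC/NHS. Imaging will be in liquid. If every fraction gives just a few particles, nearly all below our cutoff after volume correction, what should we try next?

Poor coupling usually raises fears of stale reagent or competing buffer amines, but your fresh solutions and plain PBS make those unlikely.

Notice instead that you would be judging what is in a tube by what persists on a sticky surface. Delicate objects may be torn during attachment, or retained unevenly, so their absence from an image need not mean absence from the sample. Arithmetic that restores a squashed object's size has nothing to work on when the object is gone.

Your chip could make good fractions appear to lack large exosomes, and you might discard the material you wanted. Its hydrophobic groups and direct amide bonds probably drag membranes flat. Volume-equivalent diameters on it are also only about half those on poly-L-lysine/glutaraldehyde mica, possibly from rupture or selective capture, which is ample to push particles under your cutoff.

Keep the fractions and repeat the screen on that mica. Although a polycation sounds harsher, the limited evidence shows better capture and taller exosomes. Coat fresh mica with 100–200 µL of 0.01% poly-L-lysine, then the same volume of 0.2% glutaraldehyde, then add 15 µL of a fraction. Incubate each for 30 minutes and rinse well with PBS. If the chip was responsible, larger particles should now appear. Confirm one promising fraction by electron microscopy before pooling.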